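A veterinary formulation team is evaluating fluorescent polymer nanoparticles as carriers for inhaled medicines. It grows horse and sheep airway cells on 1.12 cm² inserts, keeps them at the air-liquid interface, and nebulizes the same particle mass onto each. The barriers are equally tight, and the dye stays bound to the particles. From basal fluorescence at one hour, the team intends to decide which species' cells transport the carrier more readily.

Question 1: Why might this reading misrank the cells?

Answer: Each culture sets its own surface liquid depth, and depths can differ severalfold. Tripling the total depth cuts the starting concentration to a third and lengthens the trip to the cells. Equally capable epithelia could therefore give unequal early signals.

Question 2: What should be measured before dosing?

Answer: The team should aspirate the undiluted surface liquid from about ten dedicated inserts per species at exposure time. Depth in µm equals 10 × volume (µL) / 1.12. Layers thinner than about 10 µm require confocal measurement or an upper bound. After adding the nebulizer's contribution, the team can compare concentrations using µg/mL = 10 × dose (ng/cm²) / total depth (µm).

Question 3: How can delay in the fluid be distinguished from delay in the cells?

Answer: Surface liquid, recovered with two rinses, should be read separately from cells and basal medium at early and late times. Longer apical retention under deeper fluid, with eventual catching up, suggests a fluid effect. Support is thin and comes from gold particles, so the team should deliberately change depth, verify the barriers and test whether the delay shifts.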